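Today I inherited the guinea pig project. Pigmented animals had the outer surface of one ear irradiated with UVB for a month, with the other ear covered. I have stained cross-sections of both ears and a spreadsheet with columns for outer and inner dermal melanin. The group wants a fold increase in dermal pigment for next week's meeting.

I should get ears from matched, sham-irradiated guinea pigs before quoting any increase. Dividing the outer column by the inner one assumes that the inner dermis stayed put. In C57BL/6J mice it can fall below normal while the irradiated side rises, with little change in their sum. That evidence comes from one laboratory and may not carry over to guinea pigs, so I need to measure it here. The covered ears are only a secondary check, since they share any systemic effects.

I'll stain fresh sections alongside the shams and use one threshold. For each side of the cartilage, I'll take dermal melanin area per millimeter of ear length and average it per animal. Then I need three treated-to-sham ratios with confidence intervals: outer over outer, inner over inner, and sum over sum.

If the inner side has halved, the spreadsheet ratio is twice the true fold change, even with matching baselines. Only a higher sum would justify saying the dermis gained pigment overall. If shams aren't available by the meeting, I'll present an asymmetry between faces and leave it there.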